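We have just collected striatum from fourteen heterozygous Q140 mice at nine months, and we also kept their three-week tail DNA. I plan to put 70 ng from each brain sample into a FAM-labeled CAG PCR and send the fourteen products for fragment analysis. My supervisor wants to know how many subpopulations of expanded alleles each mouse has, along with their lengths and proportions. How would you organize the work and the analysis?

The biggest change is to amplify every mouse several times independently. Your input contains nearly 10,000 genomes, yet local peaks in the expanded region can differ in position and height from tube to tube. Possibly only a small fraction of the long templates amplifies. With one product per mouse, you could count chance bumps as subpopulations. The direct evidence is narrow and the cause unresolved, so begin by measuring the effect in your line.

1. Choose a few representative DNAs and run about eight PCRs on each. Also inject one product several times. This measures instrument noise but cannot substitute for new reactions.

2. Budget three to five PCRs per mouse as a provisional minimum, and keep the products separate for capillary runs. Raise the number to n = (s/d)² where needed, with s the pilot standard deviation and d your target standard error. For example, reducing a 30% scatter in height to a 10% standard error takes nine reactions.

3. Size the tail DNA to establish each inherited length and baseline peak width. Even one template produces a cluster of stutter teeth, so work with the envelope.

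4. Scale each brain trace to unit area, and fit Gaussians until they account for about 98% of it.

5. Pair up components across each mouse's reactions, allowing a shift much smaller than the gap between peaks. Give your supervisor the mean and standard deviation of position, height and area, plus the number of reactions in which each peak appeared.

6. Mark any peak that is inconsistent or disappears from the averaged trace. Where few hold up, replace the subpopulation count with the averaged distribution and expanded fraction.

7. Rerun several samples with about 210 ng. Real peaks should keep their places, whereas sampling bumps should move or flatten.

8. Before interpreting areas as proportions, amplify known mixtures of two repeat lengths, because the longer allele will be underrepresented.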